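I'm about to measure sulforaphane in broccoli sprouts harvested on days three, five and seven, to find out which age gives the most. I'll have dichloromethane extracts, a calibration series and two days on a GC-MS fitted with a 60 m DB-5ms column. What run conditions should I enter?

Go from 70 °C to 150 °C at 10 °C/min, then hold for 60 minutes, or longer if sulforaphane hasn't finished eluting. Use a 225 °C inlet, split 20:1.

If the oven keeps climbing, its heat turns sulforaphane into 3-butenyl isothiocyanate within the column. You lose signal and get a broad hump before the peak, even with the inlet and transfer line cooled. That's known from standards on one system, and the loss for your column and extracts is uncertain. Compare all three ages using the hold.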